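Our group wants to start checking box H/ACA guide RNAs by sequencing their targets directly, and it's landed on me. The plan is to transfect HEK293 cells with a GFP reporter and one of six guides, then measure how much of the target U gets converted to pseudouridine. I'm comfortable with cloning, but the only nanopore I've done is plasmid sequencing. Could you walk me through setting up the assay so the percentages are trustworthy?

I'd use direct RNA sequencing (SQK-RNA004) with Dorado's pseudouridine model, calibrated against standards, because raw percentages depend on sequence context. cDNA sequencing erases the modification.

1. Put the target within a few hundred bases of the poly(A) tail, since reads start there. Give each guide's reporter a barcode away from the target so you can pool samples.
2. Transfect separate wells in three independent experiments, including a non-targeting guide and, ideally, a known working guide and target.
3. Harvest at 48 hours, treat with DNase, and check RNA integrity and guide expression.
4. Prepare libraries from about 300 ng of poly(A) RNA or 1 µg of total RNA, using RNA flow cells. Aim for 1,000 target reads per sample, giving roughly ±3 points of sampling error.
5. Make standards with U or pseudouridine at the target, mixed at 0, 25, 50, 75 and 100%. Ligate synthetic oligos into tailed, barcoded constructs, because fully substituted IVT alters neighbouring Us too.
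6. Save POD5s, basecall with the super-accuracy model, and run modkit pileup with one fixed threshold. Take modified reads over valid reads, then subtract the 0% standard's rate as background for that 9-mer. Don't count C calls as modified, since they can be variants or mismapping. Don't require them either, as RNA004 often shows few even at fully modified sites. That may not hold everywhere, so check your 100% standard, and rely on the calibration curve if miscalls are common.

Pilot the standards and one guide first. Confirm your best guide with BID-seq style amplicon sequencing, which is also cheaper for larger screens, though awkward in runs of Us.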